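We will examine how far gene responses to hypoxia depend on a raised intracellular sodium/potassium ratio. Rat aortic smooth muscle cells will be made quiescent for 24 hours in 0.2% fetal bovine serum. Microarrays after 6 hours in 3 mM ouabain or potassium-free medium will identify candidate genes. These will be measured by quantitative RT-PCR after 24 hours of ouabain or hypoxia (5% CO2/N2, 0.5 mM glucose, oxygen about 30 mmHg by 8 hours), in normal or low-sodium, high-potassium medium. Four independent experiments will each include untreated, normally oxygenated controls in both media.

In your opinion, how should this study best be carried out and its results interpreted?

Your comparison rests on low-sodium, high-potassium medium removing the gradients that would otherwise run down when the pump slows. Ouabain tests that directly, and 3 mM suits the resistant rat pump.

High potassium also depolarises smooth muscle and could alter transcription through calcium entry. To mislead you, it would need to saturate or disable a gene's response. Much of that signalling should subside by 24 hours, and your oxygenated controls in both media will reveal lasting shifts. Another question is whether 30 mmHg is severe enough to disturb the ions. With only 0.5 mM glucose for a day, a shift is likely, though smaller than with ouabain.

I would run it as planned, measuring intracellular sodium, potassium, ATP and viability in parallel dishes and lysing promptly. Compare each treatment with its own medium's control, then test the treatment-by-medium interaction. Prioritise genes responding to both ouabain and potassium removal. Where the modified medium prevents the ion shift and both the ouabain and hypoxic responses, infer dependence on the ionic disturbance. Partial suppression suggests a partial contribution, while a preserved hypoxic response points to other routes, such as HIF. Describe the findings as responses to combined oxygen and glucose deprivation.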